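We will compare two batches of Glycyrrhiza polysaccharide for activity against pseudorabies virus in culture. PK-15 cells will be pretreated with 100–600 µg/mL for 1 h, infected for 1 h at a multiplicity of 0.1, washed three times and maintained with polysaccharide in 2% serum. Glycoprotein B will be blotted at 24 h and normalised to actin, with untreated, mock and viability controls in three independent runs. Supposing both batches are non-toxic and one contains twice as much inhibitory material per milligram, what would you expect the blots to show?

Glycoprotein B accumulates as the virus replicates and spreads. At a multiplicity of 0.1, only about a tenth of the cells are infected initially, so the 24-hour signal reflects further rounds of infection and responds to inhibition at any stage. With both batches non-toxic, a lower ratio of glycoprotein B to actin can be read as antiviral activity.

The blots should show strong bands in untreated infected cells, none in mock cells, and bands that fade with increasing dose of either batch. The richer batch should reach the same suppression at half the concentration, so its 100 and 300 µg/mL lanes should resemble the other batch at 200 and 600 µg/mL.

Its bands will not necessarily be half as intense at a given dose, because that depends on the steepness of the response. The difference will be clearest at partial inhibition and will shrink wherever both batches barely act or nearly abolish the signal. The design suits the comparison, which is best expressed as the concentration of each batch that halves the normalised signal.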